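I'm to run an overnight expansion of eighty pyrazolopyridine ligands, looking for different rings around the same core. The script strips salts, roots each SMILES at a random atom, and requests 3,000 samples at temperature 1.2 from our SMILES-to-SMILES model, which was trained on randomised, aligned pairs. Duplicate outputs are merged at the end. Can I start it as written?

Chance is choosing what the model reads first, although I care very much which part survives. Aligned examples tend to agree at the outset, and decoding goes left to right, so whatever leads probably gets copied and whatever trails gets reworked.

Whenever my root lands in a substituent, then, I risk preserving a ring I want replaced and sacrificing the pyrazolopyridine. Those ligands would look like poor starting points merely through an unlucky draw.

I'll change the script to write the core first. Restricting the root won't suffice, because the traversal can exit early. I'll shuffle with RenumberAtoms, write with canonical=False, and pick one string per ligand whose _smilesAtomOutputOrder begins with the matched core atoms. The advantage over random roots hasn't been measured, so I'll try both on five ligands at 3,000 samples, and commit the night if core retention and known-scaffold recall both improve.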